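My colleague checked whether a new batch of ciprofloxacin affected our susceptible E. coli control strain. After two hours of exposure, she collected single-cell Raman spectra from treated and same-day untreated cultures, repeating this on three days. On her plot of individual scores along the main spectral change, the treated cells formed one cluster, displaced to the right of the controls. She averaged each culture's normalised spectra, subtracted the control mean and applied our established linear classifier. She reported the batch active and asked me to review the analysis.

The analysis is appropriate. What matters when reviewing an average of single cells is whether it represents the way those cells responded.

It can fail to do so with gentamicin or amoxicillin near the minimum inhibitory concentration. Susceptible bacteria may then move both ways along one spectral signature, with an unchanged group between them. The shifts offset each other, and a straight boundary misses at least one responding group. Such data need control-subtracted cells classified individually by a nonlinear model, followed by a vote.

Her plot shows a single treated cluster displaced to one side, as is expected with ciprofloxacin. There is no opposing group to erase the signal. Averaging therefore reduces noise while preserving the response, and a linear boundary suits the separation. A kernel model would add tuning without addressing any problem in these data.

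I would approve the report with each day's treated-minus-control score shown, counting cultures as the replicates. Her conclusion that the batch is active at the tested concentration can stand.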